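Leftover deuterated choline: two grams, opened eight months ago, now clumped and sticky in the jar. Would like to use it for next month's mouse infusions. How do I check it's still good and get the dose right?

It is very likely still good. Assuming it is choline chloride, it readily absorbs water but is chemically stable, and its carbon-bound deuterium won't exchange with moisture. The main problem is that weighing it wet will underdose your mice, so I would make one stock solution and measure its concentration.

1. Inspect it first. White material with a faint amine smell is normal. Replace it if it is discoloured, strongly fishy or visibly contaminated.
2. Dissolve enough for the whole study in sterile water, at a nominal 1 M or comfortably above your infusion concentration.
3. Assay an aliquot by quantitative proton NMR in heavy water against a weighed standard such as maleic acid, with a relaxation delay of at least five times the longest T1. Integrate the unlabelled positions, meaning the methylenes for d9 or the methyls for d4. An enzymatic choline kit is a reasonable alternative for concentration, though it won't establish purity.
4. Run a deuterium spectrum to confirm the label and look for extra peaks. This matters for d9, because its trimethylamine breakdown product would be invisible by proton NMR.
5. Calculate the dose in moles. The chloride is 148.7 g/mol for d9 and 143.6 for d4, against 139.6 unlabelled. Check whether your protocol quotes the salt or the choline ion, since chloride is about a quarter of the mass.
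6. Dilute to working strength, check pH and osmolality, and pass it through a 0.22 micron filter into sterile single-use vials. Store these at minus 20 °C. About 150 mM choline chloride is already isotonic, so adding saline can make it unnecessarily hypertonic.

If you can't get an assay, dry it under vacuum at about 60 °C to constant mass, cool it in a desiccator and weigh it quickly in a capped vial.

Start with one mouse, watching its breathing and for salivation or tremor. If earlier doses were weighed from damp powder, the corrected dose will be higher than those animals actually received.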